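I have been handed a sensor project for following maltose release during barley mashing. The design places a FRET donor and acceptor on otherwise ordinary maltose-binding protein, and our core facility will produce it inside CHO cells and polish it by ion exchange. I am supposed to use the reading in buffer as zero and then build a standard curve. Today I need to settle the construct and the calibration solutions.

My zero has to be an open protein. From mammalian cells, this one may arrive shut around a host ligand that purification leaves behind, however readily maltose itself washes out. That would give me a flat curve. I will request W340A to loosen the pocket, and since its Kd is roughly 280 µM, I will extend my standards to 10 mM for near saturation. The evidence is slight and comes from HEK293T cells, so I will titrate an unmutated batch too. I will trust the zero only after seeing a full, saturable change.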